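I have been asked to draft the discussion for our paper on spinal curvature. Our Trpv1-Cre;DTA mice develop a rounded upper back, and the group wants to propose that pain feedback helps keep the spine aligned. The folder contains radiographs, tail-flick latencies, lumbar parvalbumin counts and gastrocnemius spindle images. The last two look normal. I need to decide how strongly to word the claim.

My argument needs intact trunk proprioception, and I have only limb evidence. Proprioceptors differ molecularly by target, and embryonic Trpv1 expression lets this driver hit some that supply back muscles. Losing half the back type would lower lumbar counts by only about 5%.

Before drafting, I will request littermate comparisons of T6-T9 parvalbumin/Runx3 counts, absolute numbers of innervated erector spinae spindles and tendon organs, and VGLUT1 boutons on median versus lateral column motor neurons. A back-specific deficit would not prove what bends the spine, but it would stop me from blaming pain loss alone.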